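Pulsed-field gels are meant to count and size large plasmids. Today I read that a circular plasmid, opened with nuclease, can settle on the band of a similarly sized linear one. The count comes out short, and sequencing with specific probes is needed to correct it.

I also read about LC3B, a protein whose attachment to lipid is scored by a faster gel band. A soluble intermediate can occupy that band too, until pelleting the membranes separates them. Both methods mistake shared mobility for shared identity.

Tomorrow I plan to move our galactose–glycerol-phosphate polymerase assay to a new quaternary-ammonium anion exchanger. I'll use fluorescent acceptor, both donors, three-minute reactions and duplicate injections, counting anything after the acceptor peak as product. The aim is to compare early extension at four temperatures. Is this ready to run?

I too have just one axis for sorting related molecules, so any overlap will go into the expected total. My acceptor would be the linear plasmid, with short products hidden behind it. Unlike the LC3B error, this would make activity look too low.

On CarboPac PA100, galactose's earlier shift cancels glycerol-phosphate's later one over five or more repeats. I can only suspect that on the new resin, so the plan needs a check first. I'll make short standards by alternating single-transfer reactions, removing enzyme between steps, and run them beside acceptor on both the column and 25% polyacrylamide. Unless the column resolves them, I'll score early extension by gel, with fluorescence imaging followed by Alcian blue and silver.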